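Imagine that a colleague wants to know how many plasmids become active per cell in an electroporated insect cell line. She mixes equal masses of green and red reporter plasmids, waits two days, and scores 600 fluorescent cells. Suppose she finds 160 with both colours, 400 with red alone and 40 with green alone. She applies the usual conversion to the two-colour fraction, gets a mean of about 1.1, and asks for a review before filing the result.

The tenfold gap between red-only and green-only cells conflicts with her formula's 50:50 assumption. Unequal contributions are known for linked plant virus replicons delivered by Agrobacterium. Here they are a possibility, so she should first rule out missed green cells using single-colour controls.

If the gap holds and plasmids act independently, imbalance has reduced the overlap, making 1.1 a lower bound. A Poisson calculation gives ln(1 + 160/400) = 0.34 for green and ln(1 + 160/40) = 1.61 for red. She should then report about 1.9, with a 17% green share, as an estimate not validated against known numbers.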